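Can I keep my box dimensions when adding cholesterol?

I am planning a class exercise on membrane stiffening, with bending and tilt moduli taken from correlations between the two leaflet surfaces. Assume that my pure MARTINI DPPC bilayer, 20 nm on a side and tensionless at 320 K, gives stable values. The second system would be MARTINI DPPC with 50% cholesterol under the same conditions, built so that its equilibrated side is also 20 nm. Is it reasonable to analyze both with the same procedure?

Keep the 20 nm box and analyze it as usual.

Box reuse causes trouble when the new system has a lower decoupling wavevector, qd, which marks where the leaflets cease to move together. The fit uses only wavevectors below 0.9qd, so a drop can leave too few points. This can happen when pure DPPC moves from MARTINI to CHARMM36, where qd falls from roughly 1.1 to 0.8 nm⁻¹.

Your change goes the other way. Adding 50% cholesterol to MARTINI DPPC roughly doubles qd. With the side unchanged, you have the same set of wavevectors, and more of them qualify.

1. Equilibrate the mixture at zero tension and take the mean side L directly from the trajectory. The area per lipid of pure DPPC does not describe the mixture.

2. Fourier transform the upper and lower leaflet heights and average their product to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. Fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴], where κ is the bending modulus and κθ is the tilt modulus. Let all three parameters vary, and update the range to q < 0.9qd as the estimate settles.

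4. Count the distinct nonzero values of (2π/L)√(i² + j²), for integers i and j, in that range. Yours begin at 0.31, 0.44, 0.63 and 0.70 nm⁻¹. About six fall under the pure bilayer's cutoff near 1 nm⁻¹, and well over a dozen fall under a cutoff near 2 nm⁻¹. The bare minimum is four.

5. Repeat the fit on separate time blocks and with slightly different cutoffs, as you would for any error estimate. If the blocks are noisy, extend the run.

Adding the cholesterol gives you no reason to enlarge the membrane, so build the class's second system at 20 nm.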